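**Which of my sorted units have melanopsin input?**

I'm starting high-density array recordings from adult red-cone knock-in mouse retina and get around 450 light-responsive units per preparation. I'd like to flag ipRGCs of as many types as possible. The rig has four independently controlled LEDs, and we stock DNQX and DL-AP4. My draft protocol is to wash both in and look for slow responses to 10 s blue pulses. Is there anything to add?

Add a test before the wash-in, or expect to miss roughly two in three candidates. Small melanopsin currents probably change ongoing firing without being able to start it.

Make a melanopsin-rich and a melanopsin-poor light that look identical to both cone opsins, with each one saturating rods. Following 90 minutes in darkness, interleave ten 10 s presentations of each, 80 s apart. Flag a unit when the rich light gives more spikes during the final 5 s or the 10 s afterwards (t-test, p < 0.0025), provided the opening 0.5 s shows no similar increase. Rods and cones dominate that early window, so it checks your match.

Then run your drug protocol and **pool the two lists**. They will share few cells, so requiring agreement would discard nearly everything. Drug survivors are probably M1-enriched, while spectral-only units are putative non-M1 cells whose intrinsic photosensitivity remains unproven.

Not every lab sees the same pattern. Check yours with melanopsin-knockout tissue, since even a yield near the expected 5% can include many false positives.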